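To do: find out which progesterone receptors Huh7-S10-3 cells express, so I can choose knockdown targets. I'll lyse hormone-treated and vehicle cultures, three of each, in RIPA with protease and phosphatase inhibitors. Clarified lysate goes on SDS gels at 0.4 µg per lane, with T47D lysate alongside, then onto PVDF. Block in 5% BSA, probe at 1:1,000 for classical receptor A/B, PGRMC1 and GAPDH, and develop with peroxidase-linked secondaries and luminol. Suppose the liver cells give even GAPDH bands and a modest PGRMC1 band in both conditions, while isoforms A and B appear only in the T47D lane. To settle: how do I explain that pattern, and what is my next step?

The pattern would show that PGRMC1 is present, but would leave the classical receptor unresolved. The next step is to repeat the blot with much more protein before choosing targets.

Could A and B simply be below detection? At this loading, they easily could. A usual lane holds 20 to 40 µg, so 0.4 µg is roughly 50 to 100 times too little. The controls offer little reassurance. T47D expresses exceptionally high levels of the receptor, so its bands show only that the antibody and transfer work. GAPDH is very abundant, and PGRMC1 is plentiful in liver-derived cells, so both could appear while a scarce but functional transcription factor stays invisible.

I will load 30 to 50 µg, include a T47D dilution series to establish the detection limit, and run RT-qPCR for PGR on both conditions. If both tests are negative, I can reasonably set the classical receptor aside. If either is convincingly positive, PGR joins PGRMC1 on the knockdown list.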